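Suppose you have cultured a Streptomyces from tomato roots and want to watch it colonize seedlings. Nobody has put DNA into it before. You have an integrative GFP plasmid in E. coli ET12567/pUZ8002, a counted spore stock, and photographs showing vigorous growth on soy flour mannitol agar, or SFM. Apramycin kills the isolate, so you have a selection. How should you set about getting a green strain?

Exconjugants arise when donor and recipient mate on agar, and an agar that supports growth may yield none. So pour casein starch agar beside SFM from your first attempt, both with 10 mM MgCl₂. Try the methylating donor S17-1 too, since it can give over tenfold more colonies if your isolate tolerates methylated DNA. Keep plates at least ten days. Shiny, nonsporulating colonies may be real, so restreak them on selective agar without added magnesium or calcium. The evidence here is narrow, so let your own plates choose the conditions.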